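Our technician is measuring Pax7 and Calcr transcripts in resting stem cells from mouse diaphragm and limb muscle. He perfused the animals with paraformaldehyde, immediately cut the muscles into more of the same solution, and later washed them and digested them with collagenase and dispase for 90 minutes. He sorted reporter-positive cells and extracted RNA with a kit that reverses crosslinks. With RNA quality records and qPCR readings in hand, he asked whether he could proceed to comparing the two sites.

He can proceed. A 90-minute digest deserves a second look when the tissue goes into it alive. Living muscle stem cells respond to dissociation by activating p38 and JNK, losing stemness transcripts and becoming more likely to die. For cells that must remain potent, one therefore blocks both kinases from harvest and keeps the enzyme step brief.

Here the order of the steps removes that concern. The muscle was fixed before it met any enzyme, so signalling and transcription had already stopped. Kinase inhibitors would have nothing to act on, and cutting the incubation short might simply release fewer cells from the crosslinked tissue. Fixing first is the appropriate way to examine the resting state.

The review calls only for the ordinary checks on qPCR from fixed material. He should confirm that RNA quality is similar between sites, that his amplicons are short and that the reference genes are stable. He can then normalise the readings and compare diaphragm with limb as paired samples from each animal.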